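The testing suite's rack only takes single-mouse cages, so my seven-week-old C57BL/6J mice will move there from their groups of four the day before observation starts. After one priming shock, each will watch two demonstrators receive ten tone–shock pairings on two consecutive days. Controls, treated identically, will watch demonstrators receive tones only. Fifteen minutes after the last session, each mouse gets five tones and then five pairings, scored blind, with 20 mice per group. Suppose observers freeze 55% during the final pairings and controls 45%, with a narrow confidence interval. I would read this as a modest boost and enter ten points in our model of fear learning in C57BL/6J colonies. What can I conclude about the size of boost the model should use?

With blind scoring and a narrow interval, I'd believe the ten-point difference between these groups. Both had the priming shock and the move, so neither alone explains it. But the model needs that difference to carry over to colony mice, so let's see what sets its size.

Could freezing have topped out? At 55% there's numerical room, though learning curves can converge well below 100%. By the final pairings, both groups have had their own shocks, so an early advantage may have shrunk. Your five tones beforehand will help show that, and the ten points describes only the late stage.

Then there's what the controls learn. They hear twenty tones with nothing following, against only five pairings later. That could slow their conditioning through latent inhibition, so some of the gap might be controls pushed down. It's a fair comparison with hearing harmless tones, but a boost over an inexperienced mouse is a different quantity.

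And now the rack. These mice go from groups of four to living alone, and by testing they've had about two days of it. That sounds brief, but stress responses and social motivation can shift within hours to days, and the separation covers the entire learning period. Doesn't identical treatment cancel it? Only if it moves both groups equally. Yet only observers have a distressed animal to respond to, and isolation could alter exactly that response. It might blunt it, or heighten it, especially with no cagemates to return to between sessions. More mice won't tell us which, because every one is housed alone.

So I'd conclude that there's a ten-point late advantage in newly isolated mice over tone-exposed controls. It isn't an estimate, or even a lower bound, for group-housed colonies, and I'd leave that parameter open. To fill it, run the comparison in mice kept in their groups and brought over for each session, adding controls that see demonstrators without tones.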